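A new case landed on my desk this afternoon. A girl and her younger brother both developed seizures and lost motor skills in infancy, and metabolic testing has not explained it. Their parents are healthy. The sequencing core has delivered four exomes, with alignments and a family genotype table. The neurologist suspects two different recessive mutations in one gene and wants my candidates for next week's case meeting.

My first instinct is to intersect genes having a father-only variant with genes having a mother-only variant. That stakes everything on two parental calls, though. If carriers are independently missed at rate m, I keep only (1 − m)² of the real pairs seen in the children, losing about 2m. Permitting blank genotypes won't cover me, because a carrier can be labeled homozygous reference.

First, then, I'll set the parents aside and pull out every gene with two or more rare heterozygous coding or splice-region variants found in both children. I won't restrict this to known disease genes. The list will be cluttered with cis pairs and artifacts, which I can remove later.

Second, I'll tag each variant by its parental calls as paternal, maternal, both or neither.

Third, I'll move paternal-maternal pairs to the top and hold on to pairs with an unexplained allele. Two children are hardly likely to acquire an identical mutation independently. An uncalled parent, parental mosaicism or a common artifact makes more sense.

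Fourth, and most important, I'll put the four alignments side by side at each unexplained allele, whatever the quality scores say. I need depth, alternate read counts, strand balance and neighboring indels, especially around single-base runs, where reads slip and misalign. Seeing the children's pattern in a parent argues for inheritance. Seeing it in unrelated samples argues for an artifact. Too few reads means I still don't know.

Fifth, I'll strike pairs on inheritance only when the reads warrant it, such as both alleles plainly present in one healthy parent, assuming full penetrance. A lone database homozygote next to a repeat won't deter me, since it could be miscalled too.

Sixth, I'll request Sanger confirmation in all four, plus RNA testing for suspected splice changes.

Deletions and homozygous variants need their own passes, and anything uncalled in the children stays invisible. Support for this approach is limited, so I'll tally convincing shared variants without parental calls, within and outside repeats, and account for each gene my first instinct would have removed.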